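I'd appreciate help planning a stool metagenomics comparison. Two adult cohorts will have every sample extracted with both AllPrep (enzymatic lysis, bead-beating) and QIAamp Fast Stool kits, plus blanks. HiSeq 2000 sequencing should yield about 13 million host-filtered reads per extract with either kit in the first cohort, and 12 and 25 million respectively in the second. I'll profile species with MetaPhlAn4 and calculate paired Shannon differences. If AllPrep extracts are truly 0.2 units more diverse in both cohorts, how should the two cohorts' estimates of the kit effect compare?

The main difference between the cohorts is that QIAamp extracts receive about twice the AllPrep depth in the second. Deeper sequencing lets MetaPhlAn4 detect additional rare species, which could raise QIAamp diversity and shrink the apparent AllPrep advantage.

Shannon diversity, however, weights species by abundance, and 12 million reads already captures those that contribute nearly all of it. Species gained by doubling the depth lie near the detection limit. As a rough illustration, 30 extra species at 0.002% each would add about 30 × 0.00002 × 10.8, or 0.006 units using natural logarithms. Even several times that is small beside 0.2. Erasing the kit effect would require the newly detected species to make up roughly 2% of the community, which is implausible for adult stool at these depths. Observed richness would be considerably more sensitive.

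The two cohorts should therefore give essentially the same estimate, with AllPrep higher by about 0.2 Shannon units, within sampling error. The second cohort's estimate might be lower by roughly a hundredth of a unit, too little to change the interpretation. The paired comparison can proceed as planned, with subsampling to a common depth needed mainly if species counts are also compared.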